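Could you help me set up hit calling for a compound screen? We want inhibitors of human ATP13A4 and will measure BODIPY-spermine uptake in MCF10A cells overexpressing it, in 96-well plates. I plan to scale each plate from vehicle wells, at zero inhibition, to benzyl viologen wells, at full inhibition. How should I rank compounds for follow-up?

Fix the scale first. Benzyl viologen lowers native MCF7 uptake but does not measurably inhibit your overexpressers, despite their tenfold or greater uptake, so you would be dividing by noise.

For the drug control, give the spermidine analog MGBG at 10 µM for 30 minutes before 2 hours with 1 µM probe. Its block may be partial, so define full inhibition with cells overexpressing inactive ATP13A4 D486N:

Percent inhibition = 100 × (vehicle − compound) / (vehicle − mutant).

Run mutant and parental wells with and without MGBG, exclude compounds that reduce viability, and rank the rest by this score.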